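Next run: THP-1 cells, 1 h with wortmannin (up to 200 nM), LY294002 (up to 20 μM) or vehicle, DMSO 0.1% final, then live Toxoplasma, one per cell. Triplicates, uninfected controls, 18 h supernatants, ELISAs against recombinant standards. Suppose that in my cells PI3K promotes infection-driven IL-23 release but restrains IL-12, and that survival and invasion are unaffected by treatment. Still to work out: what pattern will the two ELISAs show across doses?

Both drugs inhibit PI3K, so they should remove a positive input to IL-23 and release a brake on IL-12. With survival and invasion unchanged and DMSO matched, differences between wells will reflect secretion per cell.

Wortmannin decays quickly in medium, which could matter over 18 h. However, it binds PI3K covalently during the pretreatment, so inhibition outlasts the free drug and covers the early signalling triggered by infection. LY294002 is reversible but stable, and keeps acting while it remains in the well. Some late recovery with wortmannin could reduce the size of its effect, but would not reverse the direction.

The dose ranges are adequate. Wortmannin typically acts in cells at roughly tens of nanomolar and may plateau before 200 nM, while LY294002 acts over roughly 1–20 μM. Uninfected wells should stay near baseline for both cytokines.

Relative to infected vehicle wells, IL-23 will fall and IL-12 will rise as the dose of either inhibitor increases, giving the lowest IL-23 to IL-12 ratio at the top doses.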